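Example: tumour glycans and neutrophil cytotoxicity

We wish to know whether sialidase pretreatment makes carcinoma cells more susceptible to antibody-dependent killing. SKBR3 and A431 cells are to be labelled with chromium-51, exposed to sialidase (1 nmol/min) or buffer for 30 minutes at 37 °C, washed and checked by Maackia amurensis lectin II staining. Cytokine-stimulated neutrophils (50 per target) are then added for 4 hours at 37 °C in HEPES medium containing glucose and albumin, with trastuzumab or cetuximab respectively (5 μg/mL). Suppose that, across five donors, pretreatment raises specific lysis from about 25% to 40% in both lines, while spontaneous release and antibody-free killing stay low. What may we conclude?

The natural reading is that removing sialic acid makes both lines easier for neutrophils to kill through antibody. Low spontaneous release argues against the enzyme simply making the cells leaky, and low antibody-free killing shows that the extra lysis still needs antibody. Because the targets were washed, the neutrophils should have met very little enzyme themselves.

We might wonder whether the tumour cells replace their sialic acid during the assay, since the lectin stain reports only their starting state. Some recovery is likely in 4 hours, although full replacement generally takes longer, and neutrophils begin engaging their targets early. More decisively, recovery would make treated cells resemble the buffer controls and so narrow the difference. That could have helped explain a negative result, but it cannot create the increase observed. At most, sustained desialylation would have a somewhat larger effect.

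The reading therefore holds. Under these conditions, sialidase pretreatment makes SKBR3 and A431 cells more susceptible to antibody-dependent neutrophil killing, raising specific lysis by about 15 percentage points, or 1.6-fold.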